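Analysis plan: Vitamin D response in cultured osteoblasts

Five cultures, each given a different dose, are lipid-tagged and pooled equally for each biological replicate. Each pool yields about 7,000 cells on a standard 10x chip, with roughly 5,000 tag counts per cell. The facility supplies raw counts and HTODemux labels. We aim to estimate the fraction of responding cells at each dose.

A curve built on the supplied labels could omit many good cells, because HTODemux can increasingly mistake singlets for doublets at high tag depth. We will therefore assign doses with deMULTIplex2. Called doublets should approach D × (1 − Σp²), or 4.5%, given total rate D = 5.6% and sample shares p = 0.2. As evidence is limited, we will downsample tag reads and compare both callers for doublets rising beyond expectation with depth. Before fitting responses, we will also check for too few doublets and excess unassigned cells.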